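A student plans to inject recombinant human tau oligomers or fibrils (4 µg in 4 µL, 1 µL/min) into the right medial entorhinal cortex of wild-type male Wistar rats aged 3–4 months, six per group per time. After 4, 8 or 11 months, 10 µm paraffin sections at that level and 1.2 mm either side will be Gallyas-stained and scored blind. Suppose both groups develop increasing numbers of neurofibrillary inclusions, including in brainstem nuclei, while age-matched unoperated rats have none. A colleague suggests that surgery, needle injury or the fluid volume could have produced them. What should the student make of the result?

Injected and unoperated rats differ in anaesthesia, needle injury and fluid delivery as well as tau, and none of these cancels in the comparison. Age does cancel. The question is whether the procedure alone could produce this particular pattern.

A needle and 4 µL of fluid can cause local damage, gliosis and transient tau phosphorylation. Gallyas staining, however, chiefly detects aggregated, filamentous tau, and wild-type rats do not readily form tangles. To explain the result, one small injury would have to generate inclusions that keep accumulating from 4 to 11 months and appear in distant brainstem nuclei. That is far beyond the expected response, which is a local scar that stabilizes over weeks. Silver-positive debris along the track could inflate local counts, but would not explain remote neuronal inclusions.

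The volume is fairly large for this target, so some tau could reflux or enter cerebrospinal fluid. This matters for the route of spread, since distant inclusions need not have arisen by transfer between connected neurons. It still leaves tau as the cause, and a fixed deposit would not by itself explain rising numbers.

The student should conclude that both tau preparations most likely induced progressive neurofibrillary pathology, and that surgery is an implausible explanation. Since the experiment is still being planned, a vehicle-injected group would document this directly and is expected to show only a track scar. The track should be scored separately, and tau immunostaining of adjacent sections would confirm the identity of the inclusions.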